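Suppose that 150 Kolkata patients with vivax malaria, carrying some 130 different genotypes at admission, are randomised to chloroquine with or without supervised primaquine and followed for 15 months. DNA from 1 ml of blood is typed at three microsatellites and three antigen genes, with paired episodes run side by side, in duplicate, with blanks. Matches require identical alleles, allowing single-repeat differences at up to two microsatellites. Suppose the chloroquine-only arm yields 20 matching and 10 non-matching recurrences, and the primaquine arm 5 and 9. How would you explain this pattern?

With roughly 75 patients per arm, matching recurrences amount to about 27 per 100 patients without primaquine and 7 with it, while non-matching ones amount to about 13 and 12. Primaquine kills hypnozoites but gives no lasting protection against new bites, so the question is whether the genotypes really separate those two sources.

Six markers could let an unrelated infection match by chance. However, 130 genotypes among 150 patients implies that two random isolates match roughly 0.2% of the time, or under 2% even if all the repeats belong to one clone. Allowing single-repeat differences raises that somewhat, but the antigen genes must still agree. Among about 20 new infections, we would expect fewer than one false match, against 25 observed matches. Chance matches would also fall about equally in both arms.

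A mismatch need not mean reinfection, since a relapse can come from an earlier inoculation or a minority clone missed at admission. But primaquine should suppress those hypnozoites too. If most of the 10 mismatches were relapses, we would expect roughly three or four in the primaquine arm, rather than nine. These small counts leave room for some such relapses, but give no sign that they dominate.

Blood-stage survivors would also match. Chloroquine generally remains effective against Indian vivax and suppresses parasites for roughly a month, so recrudescence is an unlikely main source unless the matches cluster in those first weeks.

I would read the matching recurrences as mainly relapses from hypnozoites of the admission strain, which primaquine reduced by about three quarters. The five remaining probably reflect incomplete radical cure. The non-matching recurrences are most likely mainly new infections, arriving at similar rates in both arms and diluting the overall benefit to about a halving, from 30 episodes to 14.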